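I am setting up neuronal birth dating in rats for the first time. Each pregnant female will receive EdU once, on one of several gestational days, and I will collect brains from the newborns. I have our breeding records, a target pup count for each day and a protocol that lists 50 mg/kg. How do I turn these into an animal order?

Change the dose to 25 mg/kg before calculating anything. EdU injures cells over later divisions, so even one larger injection can mean fewer newborns than your breeding records predict. Between 10 and 25 mg/kg, litters are little affected and neurons remain easy to detect.

Next, multiply your untreated mean litter size by the fraction you expect to retain, and call the result m. Assume a fraction near one at this dose. For anything higher, measure it in a pilot that scores lost litters as zero.

For each injection day, choose the smallest dam count n with n × m − 1.645 × s × √n ≥ N, where s is the standard deviation of litter size and N is your target. This gives about 95% assurance. Include several independent litters per day.

The exact cutoff is uncertain, so order in stages and compare early births with your records. Confirm that early injections mark deep cortex and late ones mark upper cortex. If signal is dim, work on the click staining first. If it is strong but litters are small, go toward 10 mg/kg.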